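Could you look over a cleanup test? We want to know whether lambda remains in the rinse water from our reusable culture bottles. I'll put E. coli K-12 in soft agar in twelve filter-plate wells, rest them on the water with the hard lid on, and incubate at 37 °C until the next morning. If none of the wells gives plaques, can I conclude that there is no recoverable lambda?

Seal the wells with adhesive PCR film, because your present plan cannot support that conclusion. Under these conditions, loosely lidded soft-agar wells yield no lambda even when the sample contains it, whereas sealed wells do yield it. Broth wells give phage with either cover, though film gives higher titres.

Press the film over all twelve wells and run a separate sealed plate on water spiked with lambda. Mix the agar with phage buffer, filter and titre. Report lambda as undetected only when the sealed sample wells are negative and the spiked control is positive.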